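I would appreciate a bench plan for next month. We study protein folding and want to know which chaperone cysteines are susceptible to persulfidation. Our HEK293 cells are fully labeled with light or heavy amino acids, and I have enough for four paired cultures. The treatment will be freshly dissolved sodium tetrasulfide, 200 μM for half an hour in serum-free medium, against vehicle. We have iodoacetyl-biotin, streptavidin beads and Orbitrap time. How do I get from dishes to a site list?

Your treatment suits your question. A half-hour exposure would concern me with NaSH or Na₂S, which can leave nearly every measured site unchanged. Reports on those salts are inconsistent: they can raise total persulfidation in other cells over 1 to 24 hours, and why is untested. If you ever use them, pilot them in your own assay beside polysulfide. But tetrasulfide is itself a polysulfide and acts directly on reduced thiols, so go ahead.

1. Treat the four pairs as planned, giving the donor to heavy cells in two and light cells in the other two.
2. Quench with trichloroacetic acid, then label with iodoacetyl-biotin under denaturing conditions.
3. Mix equal protein amounts from each pair and digest. Save some digest as unenriched input.
4. Capture on streptavidin and wash. Elute with TCEP, which frees disulfide-linked persulfide peptides and leaves ordinary thiol peptides on the beads.
5. Alkylate with iodoacetamide, then run the eluates and inputs.
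6. Express every ratio as treated over vehicle, and divide it by the median ratio of non-cysteine peptides in the matching input. Most enriched peptides should rise, so centering on the eluate would cancel your effect.
7. Remove eluted peptides without cysteine. These can be a large share, so do not be alarmed at losing two in five or more.
8. Require quantification in three of the four replicates. Call a site responsive if it rises at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios.
9. Check for disulfide-linked false positives by counting bead-retained peptides carrying both labels. Expect about 1-2%.
10. Plot the corrected ratios to confirm a broad upward shift, then pull out your chaperones. If the plot is flat, examine the reagents, enrichment and normalization.

Report these as polysulfide-susceptible sites. Detection favors abundant proteins, so a scarce co-chaperone missing from the list may still be modified.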